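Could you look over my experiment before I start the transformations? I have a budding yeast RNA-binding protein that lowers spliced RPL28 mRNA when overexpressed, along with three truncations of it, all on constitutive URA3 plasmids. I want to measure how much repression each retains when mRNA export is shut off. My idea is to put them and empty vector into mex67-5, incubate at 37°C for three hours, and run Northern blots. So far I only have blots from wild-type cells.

The mRNA you measure after export arrest is what has survived nuclear decay. The exosome can degrade so much retained transcript that even empty vector gives a faint band, making strong and weak truncations look alike. The key changes are to remove the exosome nuclease Rrp6 and to harvest while the control is still strong.

1. Transform mex67-5 rrp6Δ with every construct and empty vector. Include wild type and both single mutants as controls.
2. Grow without uracil at 25°C to early log phase. Take a baseline sample, then shift half of each culture to 37°C.
3. Pilot this with empty vector, sampling at 15, 30, 60 and 120 minutes. The fraction of old cytoplasmic mRNA remaining is roughly 2^(−t/h), for time t and half-life h. Choose the earliest time when it has largely cleared and the spliced band could reveal a severalfold drop. An hour is a starting guess. Heat transiently represses ribosomal protein genes, and your proposed three hours can deplete a spliced transcript even in rrp6Δ alone.
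4. Quantify spliced and unspliced RPL28 separately against SCR1 on unsaturated blots. Decay affects both, so their ratio alone does not report splicing.
5. Calculate repression as 1 − S(construct)/S(empty vector), using normalised spliced RNA from the same strain, temperature and time. Compare it with baseline repression, since your proteins act before the shift.
6. Confirm nuclear retention in the double mutant by in situ hybridisation.

Support for this approach is qualitative and limited to one transcript, and other labs have had mixed results. Before ranking truncations, check that deleting RRP6 raises RPL28 in blocked empty-vector cells and that the full-length protein lowers it again. If RPL28 stays abundant in mex67-5 alone, you can skip the deletion. If it stays barely detectable in the double mutant, another nuclease such as Rat1 may dominate, and an absence of repression tells you nothing.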